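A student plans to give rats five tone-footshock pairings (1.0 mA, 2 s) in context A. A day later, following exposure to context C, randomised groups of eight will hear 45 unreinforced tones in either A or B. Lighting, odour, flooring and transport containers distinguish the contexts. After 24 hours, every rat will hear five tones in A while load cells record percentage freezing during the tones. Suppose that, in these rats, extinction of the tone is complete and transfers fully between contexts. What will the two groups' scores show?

If extinction is complete and transfers fully, the tone itself evokes no fear in either group. The load cells, however, record all freezing while the tone is playing, including freezing caused by the chamber. Equal scores therefore require the groups to be about equally afraid of context A.

Their histories make that unlikely. Both groups receive five shocks in A. One then spends a long, shock-free session there while hearing 45 tones, extinguishing fear of the chamber along with fear of the tone. The other spends that session in B and first returns to A at the test. Exposure to C does not balance this, because neither it nor B supplies the distinctive lighting, odour, flooring and transport cues of A.

The remaining contextual fear would be unimportant if conditioning were weak or the tone had almost entirely overshadowed the chamber. Five 1.0 mA, 2 s shocks are strong training, however, and ordinarily produce substantial contextual fear even when signalled. That fear should readily persist for two days. As a rough estimate, it could add tens of percentage points of freezing, comparable to a renewal effect, and an extinguished tone would not be expected to switch it off.

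The rats extinguished in B will therefore probably freeze more during the test tones, while those extinguished in A will score low. The result will look like renewal even though tone extinction has transferred fully. The student should give both groups equal shock-free time in A and B, including a tone-free session in A for the B group that matches the extinction session in length. Freezing should also be scored before the first test tone to confirm low, similar baselines, since subtracting unequal baselines is an imperfect correction on a bounded scale.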